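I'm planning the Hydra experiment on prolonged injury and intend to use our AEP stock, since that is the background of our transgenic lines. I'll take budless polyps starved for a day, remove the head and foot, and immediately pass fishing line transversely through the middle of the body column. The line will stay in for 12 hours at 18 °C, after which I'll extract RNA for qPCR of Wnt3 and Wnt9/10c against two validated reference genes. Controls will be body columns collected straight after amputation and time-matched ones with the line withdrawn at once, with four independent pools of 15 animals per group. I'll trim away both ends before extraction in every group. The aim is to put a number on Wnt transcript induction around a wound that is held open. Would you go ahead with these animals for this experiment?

Your controls already deal with most of the other sources of Wnt signal. The hypostome is the main source of Wnt3, and both amputation sites should switch on Wnt genes early, but trimming the ends in every group removes that tissue. Losing the head also relieves inhibition along the column, and the puncture causes a response of its own. The animals with the line withdrawn share both effects, so comparing against them should isolate what leaving the line in adds.

The strain itself doesn't worry me much. Strains can differ in how readily a wound goes on to form an ectopic head, but you are measuring transcripts at 12 hours and don't need a head to form. A number obtained in AEP is also the one you will want when you move to your transgenics.

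What gives me pause is selecting animals only for being budless. That normally gives you a plain, uniform body column, but AEP turns sexual readily, and a polyp without buds may be developing testes or an egg patch. These form in the body column, so trimming the ends would leave them in your sample. One day of starvation is unlikely to produce gonads, but the stock's feeding over the preceding weeks may already have started them.

In a sexual animal, the line could pass through ectoderm packed with developing sperm or nurse cells. Their RNA could dilute the epithelial wound signal and shift both reference genes together, particularly if those were validated in asexual polyps. I can't say whether the Wnt response itself would change, but altered tissue composition is enough to put your number at risk. Pooling 15 animals smooths out individual differences, though it would not remove a contribution present in every pool.

So yes, I would go ahead with AEP, and I'm fairly confident in the design. Just take the polyps from a regularly fed culture that is propagating asexually, and as you pick them under the dissecting microscope, reject any with testis bumps or the opaque thickening of an early egg patch.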